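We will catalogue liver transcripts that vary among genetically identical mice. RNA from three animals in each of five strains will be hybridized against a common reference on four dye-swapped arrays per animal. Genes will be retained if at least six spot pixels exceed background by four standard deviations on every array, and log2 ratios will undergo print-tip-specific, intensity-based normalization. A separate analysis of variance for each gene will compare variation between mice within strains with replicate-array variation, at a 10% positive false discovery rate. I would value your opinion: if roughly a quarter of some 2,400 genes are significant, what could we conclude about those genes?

You could conclude that roughly 600 transcripts differ among liver samples from genetically identical mice by more than array noise explains, with about 60 expected to be false positives.

The analysis suits that question. Nesting mice within strains keeps strain differences out of the comparison, while dye swaps and normalization handle the main array biases. Replicate arrays do not capture dissection or extraction variation, which could contribute to the smallest differences, but with uniform handling it is unlikely to explain the large ones. Listing effect sizes will let readers tell these apart. The result is a sound catalogue of variable genes among those expressed strongly enough to pass your filter.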